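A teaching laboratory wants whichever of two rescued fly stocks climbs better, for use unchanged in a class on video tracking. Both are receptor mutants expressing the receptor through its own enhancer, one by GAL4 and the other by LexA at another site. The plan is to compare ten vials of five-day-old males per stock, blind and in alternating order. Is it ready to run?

The two stocks have a component in common, and a flaw in it could pull both results down, making their agreement misleading. Indeed, a gene's own enhancer fragment can impair a behaviour even in otherwise normal flies, hiding its rescue while body shape recovers. Anyone asking where the receptor acts would need to test each driver alone and rescue through an unrelated enhancer.

That error, however, requires an inference from poor performance to its cause, and this laboratory is making none. The stocks will be used unchanged. If the fragment slows either one, it will also slow it in class, so the effect belongs in the measurement. The better climber is the right choice whatever makes it better.

Run the ten vials per stock as planned, and keep the stock that performs best.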